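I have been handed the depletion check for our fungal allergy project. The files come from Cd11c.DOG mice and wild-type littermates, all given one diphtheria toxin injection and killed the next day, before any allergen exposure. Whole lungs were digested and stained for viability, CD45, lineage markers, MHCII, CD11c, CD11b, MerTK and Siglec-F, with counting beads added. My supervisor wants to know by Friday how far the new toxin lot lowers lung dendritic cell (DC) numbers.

My first question is whether a total DC count can answer this. It can mislead when CD11c-directed depletion continues for days in an inflamed lung. There, CD64+ inflammatory DCs can climb above control numbers and conceal the loss of conventional DCs in both the MHCII+CD11c+ and CD11b+ gates.

These lungs were collected a day after one dose, before any challenge. There was no ongoing inflammation to build up such a population, so the ordinary total is a suitable readout and the existing panel will do.

1. I will gate live CD45+ singlets and remove lineage-positive cells.
2. I will set macrophages aside using MerTK, Siglec-F and CD11c together. Alveolar macrophages are CD11c-high and would otherwise contaminate my DC count.
3. I will draw the MHCII+CD11c+ gate on the wild-type samples and apply it to every file.
4. I will calculate cells per lung as gated events × (beads added / beads acquired), divided by the fraction of the digest that was stained.
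5. I will calculate depletion as 1 − (mean Cd11c.DOG count / mean wild-type count), and plot the individual mice so that a missed injection is visible. Both groups received toxin, so the control is appropriate.
6. I will count alveolar macrophages as a second check on toxin activity, since they should also fall in this strain.

If the total drops clearly, I will report that figure as the depletion achieved. If it stays flat and alveolar macrophages persist, I will take the failure at face value and check the genotypes, injection records and toxin preparation.

I see no reason to request more mice or antibodies. Friday's report will state that the figure applies to unchallenged lung one day after a single dose.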